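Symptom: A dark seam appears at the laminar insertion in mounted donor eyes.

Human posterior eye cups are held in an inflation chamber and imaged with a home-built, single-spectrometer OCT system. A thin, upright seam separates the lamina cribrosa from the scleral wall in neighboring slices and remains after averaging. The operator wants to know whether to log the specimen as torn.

Possible cause: Scleral birefringence can shift light into a polarization this system misses, reproducibly darkening intact tissue.

Action: Reimage with polarization-diversity detection and balanced reference powers. Using the two complex channel signals, locate the seam in |E1 + E2|², then examine the identical slice in |E1|² + |E2|². Filling in identifies an artifact, while persistence without shadowing supports a tear. Lacking such equipment, log "suspected defect, birefringence artifact not excluded." A seam that changes when the cup is tilted is suspicious, but that test is unvalidated and stability proves nothing.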